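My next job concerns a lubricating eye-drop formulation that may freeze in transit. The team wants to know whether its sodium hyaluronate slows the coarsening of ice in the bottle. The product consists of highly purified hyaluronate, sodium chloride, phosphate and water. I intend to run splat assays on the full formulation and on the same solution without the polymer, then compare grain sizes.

Hyaluronate makes me pause, because it can look inactive in buffer and still inhibit recrystallization in a cell suspension. That happens with the 136 kDa polymer and 8% sheep red cells. If I were explaining how it protects frozen blood, I would need groups with cells before rejecting the mechanism.

But these bottles hold no cells and no cell contents. The cell-free solution is the very thing that will freeze. Adding red cells could produce activity that the product would never have, so my original comparison is the right one.

I'll prepare at least three independent batches of each solution, keeping the polymer at its product concentration, and include a known inhibitor in the same base to show that the assay responds. Each 6 μL drop will fall about 1.5 m onto a slide at −78 °C and then spend 20 minutes at −8 °C. I'll average the ten largest grains in each field.

If the control works and the two solutions match, I'll report no detectable inhibition in this formulation and close the job.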